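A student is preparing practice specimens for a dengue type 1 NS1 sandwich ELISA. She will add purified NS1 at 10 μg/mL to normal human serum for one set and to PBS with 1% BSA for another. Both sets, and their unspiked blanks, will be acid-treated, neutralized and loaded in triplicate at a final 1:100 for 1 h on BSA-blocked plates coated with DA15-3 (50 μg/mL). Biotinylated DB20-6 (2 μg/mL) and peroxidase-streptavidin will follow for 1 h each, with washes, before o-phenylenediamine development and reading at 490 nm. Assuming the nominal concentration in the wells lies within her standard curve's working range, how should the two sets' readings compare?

I start with what makes the color: peroxidase retained through biotinylated DB20-6, which should stay only where DA15-3 has captured NS1. Both sets deliver a nominal 100 ng/mL, and without NS1 I would expect only low background.

Could serum hide some of that antigen? NS1 associates with lipoproteins and other serum proteins, and a dengue-immune donor could contribute antibodies. To separate the sets clearly, these would have to mask a substantial share of the relevant epitopes. Normal nonimmune serum has no specific antibody, and it makes up only 1% of the well contents, facing a heavily coated capture surface. I would expect a modest effect at most.

Could serum create signal instead? Heterophilic antibodies can bridge the two monoclonals, but this is usually slight at 1:100 and would show in the unspiked serum blank. Serum biotin and peroxidase activity are washed away before the detection reagents arrive.

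I also wonder whether acid could damage NS1 more in one matrix, since serum and PBS buffer differently. That would require quite different pH exposures, whereas the usual concentrated dissociation and neutralization buffers dominate both. NS1 generally remains detectable after this treatment, and the final dilution evens out the binding conditions.

So I expect the two spiked sets to give similar, clearly positive readings at 490 nm, with both blanks near background. After subtraction of the matching blanks, each should correspond to roughly 100 ng/mL against similarly treated standards, with serum perhaps reading slightly lower.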